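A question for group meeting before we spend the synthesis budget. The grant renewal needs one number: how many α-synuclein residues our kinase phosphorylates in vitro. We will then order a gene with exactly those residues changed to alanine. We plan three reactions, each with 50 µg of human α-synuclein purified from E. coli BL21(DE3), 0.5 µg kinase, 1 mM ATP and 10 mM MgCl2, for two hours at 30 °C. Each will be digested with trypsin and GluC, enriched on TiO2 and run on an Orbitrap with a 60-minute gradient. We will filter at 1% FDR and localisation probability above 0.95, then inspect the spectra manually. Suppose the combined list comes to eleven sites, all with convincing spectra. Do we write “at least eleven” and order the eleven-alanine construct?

Human α-synuclein has four serines, ten threonines and four tyrosines, so eleven sites is possible, although it would mean most of the eighteen hydroxyl residues. Misidentification is an unlikely explanation given the FDR filter, localisation threshold and manual inspection. Pooling three runs can accumulate errors, but convincing spectra for every site largely answer that. Incomplete digestion or poor recovery from TiO2 could hide sites, which the words “at least” already allow for.

Those words still claim that this kinase put all eleven phosphates there, and the spectra cannot show that. Every planned sample contains the same substrate and enzyme preparations, with no negative control. Bacterially expressed α-synuclein should be essentially unphosphorylated in bulk, but E. coli does have protein kinases, and this method detects traces. Fifty micrograms is about 3.5 nmol, so an illustrative occupancy of 0.01% would supply 350 fmol of phosphopeptide before losses, readily detectable after enrichment. A kinase contaminating either preparation would also have two hours with ample ATP to act. Such background would reproduce across all three reactions and give perfectly good spectra. It may contribute nothing, but a single background site would make both the claimed minimum and the construct wrong.

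Low occupancy matters in another way, because enrichment can make a barely modified residue look as convincing as a major site. That would limit its biological significance, but would not invalidate an in vitro count, provided the phosphorylation depends on the kinase. Attribution is therefore the issue to settle before spending the budget.

Do not write “at least eleven” or order the gene on that list alone. Run matched reactions with a catalytically inactive kinase, purified in the same way, using the same substrate batch and workflow. Compare phosphopeptide intensities site by site, since absence from an identification list can simply reflect missed sampling. Then report “at least” the number reproducibly raised by active kinase, and mutate those residues. The answer may still be eleven, but it is clear that the present design cannot establish it.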